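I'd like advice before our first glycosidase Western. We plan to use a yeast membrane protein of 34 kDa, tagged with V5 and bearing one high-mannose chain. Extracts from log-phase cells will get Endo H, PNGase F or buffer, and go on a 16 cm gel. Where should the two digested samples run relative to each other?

You are asking whether a very small chemical difference will show in a separation. Percentage mass is an unreliable guide to that, since electrophoresis also responds to conformation, charge and the detergent coat.

Here the difference is the GlcNAc that Endo H leaves and PNGase F removes, about 0.6% of the total. Dismiss it, and you could blame a lower PNGase F band on proteolysis.

Both digests should fall clearly below the buffer control, but the Endo H product can remain slightly above the other. Factors besides its extra 0.2 kDa probably contribute, and the evidence is limited to one protein. Take both reactions to completion, put them in neighbouring lanes, and adjust loading until the bands are thin and matched. Then repeat the run. Only if the step recurs should you trust this gel to distinguish one sugar from none.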